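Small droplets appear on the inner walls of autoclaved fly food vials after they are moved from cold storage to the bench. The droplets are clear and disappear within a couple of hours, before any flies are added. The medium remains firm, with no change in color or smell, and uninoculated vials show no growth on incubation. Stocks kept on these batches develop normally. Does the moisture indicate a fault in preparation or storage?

No, this is ordinary condensation. The air inside a vial is nearly saturated with water from the medium, and because the walls and food change temperature at different rates, some collects on whichever surface is cooler. It evaporates or is reabsorbed as the temperature evens out. Firm medium, clean incubated controls and normal development all indicate that preparation and storage are sound.

Nothing needs to change, though a few routine habits keep the moisture to a minimum:

1. Let freshly autoclaved vials cool and set fully, with their plugs in place, before bagging them. Packing them warm traps steam.

2. Store them upright at about 4°C in sealed bags or boxes, and use them within roughly two to four weeks. Keep them away from the cooling element, since agar that has frozen releases water on thawing.

3. Take out what you need about two hours ahead and let it warm in the closed bag, which stops room moisture from condensing on the plugs and outer walls.

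4. Add flies once the walls are clear. If they are anesthetized, lay the vial on its side until they wake so that they don't stick to damp food.

If you need vials sooner, spread them out in a 25°C incubator. Leave the plugs in, because opening or wiping them risks contaminating sterile food.

A batch would only deserve a second look if liquid stayed pooled on the food after warming, the medium softened or shrank from the walls, or a film, colonies or an unusual smell appeared. Yours can be used as usual.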